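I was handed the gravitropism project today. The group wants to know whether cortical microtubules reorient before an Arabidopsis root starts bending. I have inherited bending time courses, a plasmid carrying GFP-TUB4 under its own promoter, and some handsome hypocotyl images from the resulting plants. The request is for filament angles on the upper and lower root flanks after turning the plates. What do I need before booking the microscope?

Angles require visible filaments, and those hypocotyls promise nothing, because wild-type GFP-TUB4 stays cytosolic in roots. Extra lines would probably look the same, and 35S would harm the seedlings. I'll keep the native promoter and N-terminal GFP but mutate tubulin's Thr166 to alanine, which gets the fusion into root microtubules. Then I'll look for distinct filaments in the bending zone of about ten lines. No growth defects are reported, but that is qualitative, so I'll check elongation, skewing and twisting against untransformed roots before timing any reorientation.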